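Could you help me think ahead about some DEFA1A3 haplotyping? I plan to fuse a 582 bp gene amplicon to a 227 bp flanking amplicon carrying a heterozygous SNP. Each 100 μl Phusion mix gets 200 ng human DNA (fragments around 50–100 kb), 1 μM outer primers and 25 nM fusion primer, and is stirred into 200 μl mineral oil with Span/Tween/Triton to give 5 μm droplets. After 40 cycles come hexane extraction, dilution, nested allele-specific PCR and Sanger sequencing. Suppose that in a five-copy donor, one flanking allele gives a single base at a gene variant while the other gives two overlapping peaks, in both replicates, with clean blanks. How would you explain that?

Fusion inside a droplet joins the flanking SNP to gene copies on the same DNA fragment. The DEFA1A3 repeat is about 19 kb, so fragments of 50–100 kb can carry the flank together with several copies. Each allele-specific trace therefore pools the nearby copies from one chromosome.

A mixed peak could also arise if unrelated fragments often shared a droplet. However, a 5 μm droplet holds roughly 65 fl, giving about 1.5 billion droplets per 100 μl. Your 200 ng contains roughly 30,000 diploid genomes, or 150,000 gene copies in this donor. Only about one flank-containing droplet in 10,000 would receive an unrelated copy, far too few to show in a Sanger trace. General mixing after extraction would also tend to blur both alleles, whereas one of yours is reproducibly clean.

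The likeliest explanation is that the two chromosomes carry different sets of repeats. On one, all the copies sampled have the same base at the variant. On the other, at least two copies differ, and both become fused to the same flanking allele. For example, two copies reading C on one chromosome and three reading C, C and T on the other would fit, although peak heights cannot fix that split because nearer copies stay attached to the flank more often. The double peak represents real variation between gene copies within one haplotype.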